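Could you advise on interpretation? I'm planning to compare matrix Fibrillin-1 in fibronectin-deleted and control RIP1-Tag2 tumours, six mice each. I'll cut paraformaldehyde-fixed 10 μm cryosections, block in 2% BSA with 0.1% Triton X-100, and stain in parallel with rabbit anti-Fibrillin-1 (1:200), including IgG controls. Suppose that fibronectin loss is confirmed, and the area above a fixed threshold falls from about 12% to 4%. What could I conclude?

Thresholded immunofluorescence measures how much of a section contains enough accessible antigen to exceed a set brightness. Parallel staining and a fixed threshold make your groups comparable, while the IgG controls establish nonspecific background. Triton also exposes intracellular Fibrillin-1, but both groups share that treatment, and most signal from this secreted protein should be in extracellular fibrils.

Provided the difference holds across mice, with each animal counted once, you can conclude that fibronectin deletion reduces Fibrillin-1-positive matrix area by about two-thirds. That fits fibronectin's role as a scaffold for fibrillin assembly. Report it as a fall in stained area from 12% to 4%, since area does not scale directly with protein mass.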